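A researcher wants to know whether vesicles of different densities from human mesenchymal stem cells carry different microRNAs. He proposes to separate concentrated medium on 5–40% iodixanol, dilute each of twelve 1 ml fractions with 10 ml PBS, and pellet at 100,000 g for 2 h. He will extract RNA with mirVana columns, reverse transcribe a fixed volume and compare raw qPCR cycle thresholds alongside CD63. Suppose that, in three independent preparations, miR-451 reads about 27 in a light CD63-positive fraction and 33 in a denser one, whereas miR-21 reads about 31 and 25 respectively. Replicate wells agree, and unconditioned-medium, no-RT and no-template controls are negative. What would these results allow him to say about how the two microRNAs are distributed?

Let's put the numbers up first. Going from light to dense, miR-451 rises by six cycles while miR-21 falls by six. With near-ideal amplification, each is roughly a 64-fold change, in opposite directions, so their ratio shifts by twelve cycles, or roughly 4000-fold. We need to ask whether any handling step could manufacture that.

Iodixanol does more than set the density. After dilution with 10 ml PBS, up to about 3.6% remains, making the denser samples slightly more viscous and slower to pellet. Tube walls take up some vesicles, and the mirVana columns may recover sparse RNA unevenly. Any iodixanol surviving the pelleting and column washes could also affect the enzymes. Since we reverse transcribe a fixed volume, all of these feed into the raw thresholds. But they would move both microRNAs in the same direction within a fraction, as would simply having more vesicles. Extraction can have some sequence bias, but it would have to change by thousands of times between two washed pellets, which is implausible. A fixed difference between the two assays' efficiencies cannot reverse the direction either.

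The medium could contribute RNA of its own, particularly miR-451 if it contains serum, but the unconditioned-medium control is negative. The gradient and pelleting can also collect protein complexes or other particles alongside vesicles. CD63 tells us that vesicles are present without proving that every microRNA molecule is inside one, so that limits how we name the carrier while leaving the distribution intact.

He can therefore say that the two microRNAs are reproducibly distributed differently, with miR-451 relatively enriched in the light CD63-positive fraction and miR-21 in the denser one. The reciprocal pattern supports that without a normaliser, and is consistent with vesicle subpopulations carrying different cargo. The fold changes are approximate and describe recovered material per fraction. Copies per vesicle would require particle counts and standards, and enclosure would require RNase protection with and without detergent.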